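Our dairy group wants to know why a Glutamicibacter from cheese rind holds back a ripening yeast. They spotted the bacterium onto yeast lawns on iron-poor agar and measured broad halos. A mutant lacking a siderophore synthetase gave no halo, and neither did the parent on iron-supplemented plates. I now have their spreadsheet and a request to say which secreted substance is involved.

Such patterns arise when a siderophore withholds iron, but can also arise when another inhibitor depends on the siderophore pathway. Mutation and iron would remove either one. Evidence for the second route is thin and comes from elsewhere, so I must test our strain.

I will spot purified siderophore onto identical yeast plates at levels spanning the bacterium's output, controlling for solvent and iron loading. I will also check whether other media or mutants yield siderophore without activity on that agar. Unless natural amounts give broad halos and activity purifies with the siderophore, the substance stays unnamed.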